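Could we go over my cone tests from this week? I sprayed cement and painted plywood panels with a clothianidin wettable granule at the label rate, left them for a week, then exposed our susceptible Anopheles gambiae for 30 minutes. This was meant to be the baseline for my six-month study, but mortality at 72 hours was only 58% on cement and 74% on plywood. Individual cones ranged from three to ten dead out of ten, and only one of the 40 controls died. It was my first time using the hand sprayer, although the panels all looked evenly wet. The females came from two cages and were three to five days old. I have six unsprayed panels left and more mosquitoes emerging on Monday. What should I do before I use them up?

I suspect uneven or low dosing, since panels can look equally wet with very different deposits. Cement also absorbs insecticide, and clothianidin kills slowly, so score to 120 or 168 hours alongside controls if you still have the mosquitoes.

Save the six panels until you have calibrated the sprayer. Practise with water on scrap, fixing pressure, distance and speed, until weighed filter papers show an even delivery at the label volume. Keep the real suspension agitated, because it settles.

Once Monday's females are old enough, mix the cages and retest marked positions on the old panels twice. Consistently weak spots indicate patchiness. If everything is weak, check your dilution and run a bottle assay on the colony. Then spray four panels, with filter papers alongside for analysis, keeping one control per surface.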